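On water without distinct objects, Kanade-Lucas-Tomasi (KLT) point tracking makes large false jumps with the usual 31 × 31 pixel window and three pyramid levels. A strict forward-backward error threshold of 0.25 pixels, which suits solid objects, rejects most water tracks. This is bench experience, and it means these settings can leave you with false velocity spikes or too few tracks to analyze.

Use a 129 × 129 window with one pyramid level. Expect fewer false jumps and slower computation. Also relax the threshold to 8 pixels, which is workable but not shown to be better than intermediate values. A looser threshold keeps more tracks without making them more accurate.

These are not like-for-like comparisons. Window size and pyramid depth change together, so either could supply the whole benefit, and water differs from solid scenes in how it moves as well as in lacking objects.

The cause of the jumps is unknown. The tracker may match the wrong ripple, but a large window could also reduce jumps simply by averaging away fast local motion, including real motion.

One workable way to collect tracks is to seed minimum-eigenvalue features on many frames and follow each for 32 frames forward and 32 backward. Compute velocity as v(t) = x(t+1) − x(t). This measures image motion, which can differ from the water's own velocity. In insect footage, keeping only complete, filtered tracks can lower the velocity standard deviation by about a third and kurtosis by more than half, possibly by removing errors or real fast motion. Water tracks may be affected too, so report your selection rules.

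The experience with water covers MATLAB's PointTracker on uncompressed, fixed-camera footage of flowing water at 512 × 512 pixels and 60 Hz. Check before relying on it for other water surfaces, resolutions or frame rates, or if you need fine local motion. For distinct objects such as animals and plants, the 31 × 31 window, three levels and 0.25-pixel threshold remain appropriate.

If you need that check, track the same seeds in a short clip with 31- and 129-pixel windows, each at one and three levels, counting surviving tracks and visible false jumps at thresholds of 0.25, 2 and 8 pixels. Keep the window and depth that follow the visible motion with few jumps, favoring the smaller window in a tie, and the strictest threshold that leaves enough tracks.

By default, on water without distinct objects, set BlockSize to [129 129], NumPyramidLevels to 1 and MaxBidirectionalError to 8.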